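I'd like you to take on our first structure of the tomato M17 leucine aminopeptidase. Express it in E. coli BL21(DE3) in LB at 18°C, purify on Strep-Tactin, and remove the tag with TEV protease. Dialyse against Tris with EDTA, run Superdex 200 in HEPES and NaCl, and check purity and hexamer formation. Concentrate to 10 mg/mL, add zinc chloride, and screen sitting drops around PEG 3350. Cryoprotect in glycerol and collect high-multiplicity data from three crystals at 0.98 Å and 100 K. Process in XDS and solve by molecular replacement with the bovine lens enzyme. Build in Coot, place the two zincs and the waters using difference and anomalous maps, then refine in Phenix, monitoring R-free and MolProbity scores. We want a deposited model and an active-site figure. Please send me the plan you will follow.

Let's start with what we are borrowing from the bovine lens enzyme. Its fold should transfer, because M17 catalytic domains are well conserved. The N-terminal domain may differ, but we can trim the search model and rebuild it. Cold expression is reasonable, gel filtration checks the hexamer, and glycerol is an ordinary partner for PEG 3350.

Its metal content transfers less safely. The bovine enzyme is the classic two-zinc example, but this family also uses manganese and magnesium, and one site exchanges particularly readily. Will EDTA and added zinc actually replace what E. coli supplied? Reasoning cannot settle that, but limited experimental evidence indicates that host manganese can persist at both sites, although how often is unknown.

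If we changed nothing, we would then see two anomalous peaks at 0.98 Å and take them as proof of zinc. Occupancies near 0.8 would look like incomplete loading, R-free would look fine, and we would deposit the wrong element.

I will keep your route but add two measurements before final refinement. Fluorescence from a back-soaked crystal will distinguish manganese (5.90 keV) from zinc (8.64 keV). A second dataset from that crystal at 1.305 Å will test each site, since zinc peaks drop to about a fifth while manganese peaks grow. We will model the element these support.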